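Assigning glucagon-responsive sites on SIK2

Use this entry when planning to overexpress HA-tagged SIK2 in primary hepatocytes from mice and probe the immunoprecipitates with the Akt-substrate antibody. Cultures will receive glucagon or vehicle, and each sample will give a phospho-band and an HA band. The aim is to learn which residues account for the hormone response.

1. Plan for combined alanine mutants from the outset. This antibody detects several SIK2 sites, and the induced band disappears only with three or four substitutions.
2. Keep candidates whose single mutants still give bands, because the remaining sites sustain the signal.
3. Compare treated and untreated SIK2 by mass spectrometry to locate responsive residues.
4. Confirm them on endogenous SIK2 with mutant-validated, site-specific antibodies, since overexpressed protein can respond differently.
5. Blot combinations beside wild type and singles, normalize to HA, and select a set that eliminates the glucagon-minus-vehicle difference.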